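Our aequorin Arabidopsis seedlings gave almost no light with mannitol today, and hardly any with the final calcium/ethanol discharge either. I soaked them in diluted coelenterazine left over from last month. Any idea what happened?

The old coelenterazine has most likely oxidised, leaving you with very little active aequorin. It degrades within hours to days in aqueous solution, faster in light. The weak discharge is the giveaway, because that should produce a large flash whether or not the mannitol worked.

Make a fresh stock at about 1 mM in methanol or ethanol, and store single-use aliquots tightly capped in the dark at −20 °C or, preferably, −80 °C. Dilute to 5 to 10 µM just before use and float the seedlings in it overnight, about 12 to 16 hours, in darkness at room temperature.

Before committing a whole plate, soak three seedlings in fresh solution and three in the leftover, then discharge them with a final concentration of 1 M CaCl₂ and 10% ethanol. Start recording before you inject, since the flash is fast. If only the fresh set gives counts orders of magnitude above background, you have your answer.

If both sets stay dark, check that the injector is primed and dispensing, and that the reader is in luminescence mode with no emission filter in the way. Adding the discharge solution by hand and reading immediately will expose an injector fault. If the instrument is fine, suspect transgene silencing or a seed mix-up, particularly with a new batch, and go back to seed that has worked before.

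Don't convert today's readings into calcium concentrations, because the calibration depends on total counts and is unreliable so close to background. For the repeat, reconstitute the seedlings directly in their wells to avoid touch responses from transferring them, and include a medium-only injection to separate the mannitol response from the mechanical one.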